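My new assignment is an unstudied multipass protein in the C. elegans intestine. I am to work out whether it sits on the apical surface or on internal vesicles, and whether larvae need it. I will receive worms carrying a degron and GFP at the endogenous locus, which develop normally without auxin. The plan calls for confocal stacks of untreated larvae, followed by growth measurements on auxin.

A quick reading could call this protein vesicular when only the fusion is. Healthy growth can accompany misplacement, as it does for one degron-tagged putative Toxoplasma transporter. Why, and whether that extends to worms, isn't established, so I need my own comparison.

I'll image a small-epitope knock-in alongside untreated degron larvae of the same stage, including an apical marker and a long exposure. Should they differ, the small tag supplies my provisional location. I'll still use the degron worms for depletion, once a degron-free copy rescues them and an independent knockdown agrees.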